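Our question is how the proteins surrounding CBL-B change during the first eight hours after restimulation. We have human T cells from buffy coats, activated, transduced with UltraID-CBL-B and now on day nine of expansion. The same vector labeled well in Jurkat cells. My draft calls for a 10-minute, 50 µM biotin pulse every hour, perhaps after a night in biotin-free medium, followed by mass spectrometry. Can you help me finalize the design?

Replace the hourly pulses with 2-hour windows at 500 µM biotin. Success in Jurkat cells shows that the enzyme works, but expanded donor T cells can need far more biotin and far longer. Your draft could deliver eight samples of background.

First, drop the biotin-free night. Deprivation can trigger stress and inflammatory responses, which would confound the activation you are studying. Stay in standard medium containing biotin.

Second, use sorted reporter-positive cells from a transduction of roughly 20%, so that CBL-B is not heavily overexpressed, and confirm that the fusion is present. Your controls are untransduced cells and a size-matched inert UltraID fusion, which mimics the bait better than free enzyme does.

Third, rehearse on a blot. Treat 500 µM for 16 hours as the reference most likely to work, and compare it with 500 µM for 2 hours and 50 µM for both durations. Include all populations with and without supplementation, stimulated identically. Make the stock aqueous to avoid exposing the cells to DMSO.

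Fourth, accept a short window only if its signal clearly exceeds the unsupplemented lane and its bands differ from the inert fusion. Take the lower dose if it passes too. Survival, CD69 and cytokine secretion should be unaltered by labeling. Experience with these settings is slim, so if 2 hours is faint, try 3.

Fifth, restimulate parallel cultures at 37°C and supply biotin during hours 0 to 2, 2 to 4, 4 to 6 or 6 to 8. Harvest each as its window closes, washing repeatedly so that residual biotin cannot block the streptavidin beads.

Sixth, analyze whole lysate from every window. Activation changes protein levels, and a more abundant protein can masquerade as a new neighbor.

Finally, check that recognized CBL-B partners are enriched and run the series again, expecting only some of the hits to recur.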